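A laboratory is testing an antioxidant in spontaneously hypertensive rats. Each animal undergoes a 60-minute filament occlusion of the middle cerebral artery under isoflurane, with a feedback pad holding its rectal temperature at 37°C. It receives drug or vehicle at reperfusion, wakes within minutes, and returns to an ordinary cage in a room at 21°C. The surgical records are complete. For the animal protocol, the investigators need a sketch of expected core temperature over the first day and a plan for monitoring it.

Most people would first draw a flat line at 37°C, since isoflurane clears quickly, or a rise toward 39°C for stroke fever. Both miss the likely early fall. Anesthesia dilates skin vessels and suppresses heat production, and thermoregulation can remain impaired after waking. Without the pad, a rat at 21°C loses heat faster than it makes it.

Sketch a fall of 2–3°C in both groups, vehicle included, reaching roughly 34.5°C about 45 minutes after waking. Follow it with a gradual return toward 37°C over a few hours, treating that timing as approximate. Make a group average slightly shallower, because individuals reach their minima at different times.

Do not count on fever to cancel the fall. Even with postoperative warming, expect only about 37–38°C in this strain. Fever can follow ischemia of the hypothalamus, which depends on the filament and occlusion time, so add it only if your preparation shows it.

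The expected dip rests on limited evidence from rats without stroke, and it will vary with room, strain and anesthetic. Check and control it as follows.

1. Pilot the recovery conditions in sham and stroke rats, with implanted loggers sampling about every five minutes. Rectal checks beginning at two hours can miss the trough.
2. Record air temperature beside the cages.
3. Set each cage half over a 37°C mat for about six hours, letting the rat choose its position.
4. Compare each animal's minimum, time to minimum and time below a preset threshold, such as 36°C, across treatments. Inspect absolute values too, since matching groups may both be cold.
5. Log through 24 hours and extend warming if needed, because an occasional rat drops below 35°C once the mat is removed.

Cooling protects the brain and might strengthen a drug's effect even when groups cool equally. That interaction is unproven, but any benefit should be confirmed under measured normothermia.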